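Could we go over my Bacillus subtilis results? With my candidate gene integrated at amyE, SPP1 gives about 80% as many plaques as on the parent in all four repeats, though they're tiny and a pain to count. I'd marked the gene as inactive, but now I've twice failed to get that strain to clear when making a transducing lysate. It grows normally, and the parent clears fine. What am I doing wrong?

Probably nothing. I think your gene is active against SPP1. Plaque number tells you how often an infection gets started, so a gene that reduces burst size or slows the cycle can leave counts almost unchanged, however many repeats you do. Tiny plaques and failure to clear in a normally growing strain are just what that would produce.

I'd relabel it as a likely hit and measure phage multiplication in liquid, where a modest loss compounds with each cycle:

- Infect parent and integrant at MOIs of about 0.001, 0.1 and 5 in LB with 10 mM calcium chloride, following OD and titering all supernatants on the parent. At low MOI, compare final titer divided by input across three cultures, sampling before the control titer plateaus so inhibited phage can't catch up. Lower yield would confirm protection, and the culture may keep growing too. Arrest or death at high MOI with few progeny would suggest abortive infection.
- Include an empty cassette at amyE and a fresh, independent integrant. If only the latter is protected, the insertion site or a stray mutation is unlikely to be responsible.
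- Measure free phage over the first 10 to 15 minutes, since slow adsorption also gives small plaques. If that's normal, a one-step growth curve will distinguish a smaller burst from a longer latent period.

For the lysate, infect in early exponential phase at an MOI of 1 to 5 so you depend less on repeated rounds, and omit inducer if the gene is inducible. Harvest after two or three hours, filter and titer even if it's still cloudy, bearing in mind that leftover input phage won't carry your marker. If you only need to move the construct, it's easier to transform a competent recipient with genomic DNA.

Dropping the top agar to about 0.4% should make the plaques easier to count. Photograph both strains beside a ruler, because plaque diameter is now a result worth reporting.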